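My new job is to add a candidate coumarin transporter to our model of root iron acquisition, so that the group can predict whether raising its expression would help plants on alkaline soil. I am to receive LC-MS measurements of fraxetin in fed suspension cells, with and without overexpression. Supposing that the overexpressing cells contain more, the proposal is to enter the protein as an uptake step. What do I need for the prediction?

Everything downstream depends on that arrow, and free fraxetin alone cannot set it. In tobacco BY-2 cells, the exporter NtPDR3 can raise free fraxetin while stored glycosides drop to roughly a fifth. Our protein may behave differently, but I have to check, or I could model secretion backwards.

I'll first ask for fed and unfed extracts and search for additions of 162.053 Da per hexose. If conjugates are present, I need them quantified alongside the parent, with fraxin as a glycoside standard. I also need the medium, so I must ask before anyone pours it away.

From the molar totals I'll calculate the share retained, cells/(cells + medium), and check that both lines account for a similar fraction of the dose. A smaller share, with more outside, would favour export whatever the free pool does.

Weaker conjugation could also shrink that share. Reduced secretion and increased root glycosides in silenced, iron-starved plants would make me more confident.

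I'll hold the prediction until I have the totals, and enter a provisional export step if retention is lower.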